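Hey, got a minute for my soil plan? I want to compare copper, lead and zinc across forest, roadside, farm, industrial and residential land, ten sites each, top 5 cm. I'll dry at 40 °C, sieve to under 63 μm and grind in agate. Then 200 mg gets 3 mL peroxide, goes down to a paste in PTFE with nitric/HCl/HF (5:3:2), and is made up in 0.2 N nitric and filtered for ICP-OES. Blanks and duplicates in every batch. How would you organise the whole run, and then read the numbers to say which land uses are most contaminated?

Let's follow one sample through. If we make 200 mg up to 25 mL, soil containing 20 mg/kg of lead gives 0.16 mg/L. That is comfortably measurable by ICP-OES, and copper and zinc are generally easier.

Could incomplete digestion or losses distort our ranking? Peroxide attacks organic matter, HF opens silicates, and these metals aren't appreciably volatile when gently taken to a paste. A shared shortfall largely cancels in comparisons. To invent a twofold contrast, we'd need to miss half the metal in just one land use, whereas recovery differences of roughly 10% are more plausible. Duplicates show precision, and adding a certified soil would confirm recovery.

Could geology masquerade as contamination? It could if land uses sit on different parent materials, so we match those when choosing sites. Using the same fine fraction already reduces texture effects, and measuring aluminium or iron gives us a cross-check.

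So we can run your plan. We composite several cores at each of the fifty sites, use nylon sieves, and digest five batches, each with two sites per land use plus blanks, a duplicate and the certified soil. We measure in random order against acid-matched standards, checking drift about every ten samples. At 25 mL, blank-corrected mg/L times 125 gives mg/kg of fine fraction. For each metal, we compare land uses on log concentrations and divide each site's value by the forest median, our local baseline. The geometric mean of those three ratios gives a pollution load index per site. The land use with the highest median index is the most contaminated overall, with ties where we can't distinguish groups. We show the individual metals alongside, since roadsides might lead for one and industry for another.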